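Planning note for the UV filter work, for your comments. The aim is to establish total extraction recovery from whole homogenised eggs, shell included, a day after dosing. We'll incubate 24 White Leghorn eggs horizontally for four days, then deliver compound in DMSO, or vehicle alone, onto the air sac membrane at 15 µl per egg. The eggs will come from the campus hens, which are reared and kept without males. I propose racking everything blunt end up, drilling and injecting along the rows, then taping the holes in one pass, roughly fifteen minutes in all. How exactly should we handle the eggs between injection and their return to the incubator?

The step that gives me pause is leaving the eggs blunt end up after dosing. In a fertile egg at four days, the embryo rides on top of the yolk, so standing the egg upright brings it close beneath the air cell. A drop of concentrated DMSO could then reach it before much dilution, and fifteen minutes would be long enough to matter. That would argue for sealing and laying down each egg immediately.

But your hens have never been with males, so these eggs are infertile. There will be no embryo or blood vessels to injure, and the reason for hurrying disappears. Your endpoint is recovery from the whole egg, which does not require development, although the result will describe an egg without embryonic metabolism.

What remains is whether any dose can escape. Fifteen microlitres is a small drop in an air cell of several hundred microlitres or more, and with the hole uppermost it has no easy way out. DMSO boils at about 189 °C, and typical UV filters are not very volatile, so evaporation through a drill hole in a quarter of an hour should be negligible. Compound that precipitates on the membrane or sticks to the shell still goes into the homogeniser. Brief cooling is immaterial, and the spread in dosing times is about one percent of the day's exposure. The only plausible loss is liquid touching the tape, which is unlikely if you deliver it cleanly inside.

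I am confident you can go ahead as proposed. Leave the eggs blunt end up in the rack while you finish injecting, tape the holes in one pass, then carry them back and return them to their usual horizontal position. They need no immediate turning, timed rest or warming.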